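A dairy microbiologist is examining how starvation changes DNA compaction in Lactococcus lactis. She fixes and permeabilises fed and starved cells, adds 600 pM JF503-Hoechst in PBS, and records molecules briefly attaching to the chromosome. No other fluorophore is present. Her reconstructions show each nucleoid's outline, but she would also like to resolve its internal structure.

Question 1. What should she change first, and why?

She should try fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 after MEA addition. PBS permits blinking through binding, but yields dimmer events. Because localisation error scales as 1/√N, doubling the photon count N would reduce it by about 30%, roughly the benefit she might hope for.

Question 2. Should the risk of thiol-induced blinking deter her?

It should not. Thiols switch many dyes off, but rhodamine–Hoechst probes keep similar event durations in this mixture. She can confirm this by checking that events do not shorten and that the localisation rate holds steady.

Question 3. How can she establish the benefit in her organism?

Since it is known only from fixed E. coli, she should record the same cells in each buffer at identical settings, with three or more washes between. She then compares photons per frame and nearest-neighbour precision before merging repeated detections. Any improvement belongs to the whole recipe, as salt, pH and buffer species also changed.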